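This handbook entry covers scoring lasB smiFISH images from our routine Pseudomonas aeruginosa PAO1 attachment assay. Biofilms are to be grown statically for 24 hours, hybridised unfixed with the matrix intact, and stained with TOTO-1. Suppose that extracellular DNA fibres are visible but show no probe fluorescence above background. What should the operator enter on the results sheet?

1. Confirm the culture's age, because it determines how to read a blank. In static PAO1 biofilms grown for three to five days, intact fibres give no lasB signal but partly digested ones do. Those samples need 0.05–0.1 mg/mL DNase I for 30 minutes at 37°C before hybridisation. This assay ends at 24 hours, when fibres remain blank even after digestion, so the ordinary reading applies.
2. Outline the fibres in the TOTO-1 channel. Set the display on the strands themselves, since scaling to bright dead cells can make thin fibres disappear from view.
3. Record probe intensity inside those outlines alongside the run's negative control. Use images taken at the same settings so that the values are comparable.
4. Accept the preparation as it stands. Repeating it with enzyme would cost another overnight hybridisation and give the same answer.
5. Include the age in the entry, since the finding applies to that stage of growth. Write "No detectable lasB signal on extracellular DNA fibres at 24 hours" and sign off the sheet.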